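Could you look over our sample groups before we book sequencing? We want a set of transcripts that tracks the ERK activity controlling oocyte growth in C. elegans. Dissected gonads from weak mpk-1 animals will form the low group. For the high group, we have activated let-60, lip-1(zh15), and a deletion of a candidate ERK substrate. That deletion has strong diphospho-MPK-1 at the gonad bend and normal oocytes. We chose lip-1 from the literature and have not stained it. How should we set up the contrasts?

Most people would merge the three high strains and contrast them with mpk-1. That could mix opposite states and cancel the very expression changes you want. Your deletion resembles rskn-1 loss, which adds diphospho-MPK-1 at the bend but acts like reduced signaling for oocyte growth, easing activated Ras and worsening weak mpk-1. As for zh15, labs disagree on whether its staining is low, normal or high. I would classify both strains before making libraries.

1. Map the signal. Give each genotype its own marker antibody, pool with wild type for staining, and photograph a shared slide using wild-type settings. Quantify early pachytene, midpachytene, bend and proximal oocytes. Early pachytene is where premature activation is thought to produce small oocytes.

2. Compare each map with that strain's oocytes. A bright bend with normal oocytes does not earn a place in the high group. Your candidate substrate could conceivably pass the signal on while also damping MPK-1, in which case deleting it might lower output.

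3. Spend most of your effort crossing both alleles into activated let-60 and weak mpk-1. An allele belongs with the high samples if it enhances let-60 and suppresses mpk-1. It belongs with the low samples if it does the opposite.

4. Score all strains at 20 and 25 °C, because even a null may behave differently between them. Harvest RNA at a temperature where the assignments hold.

5. Confirm with phosphorylation of HTP-1, an MPK-1 substrate. Pachytene nuclei remaining beyond the bend would also fit a low assignment.

Then contrast each genotype with matched wild type, and seek transcripts that move oppositely in verified high and low strains. Leave ambiguous strains out of that definition. Do not reassign the deletion purely by analogy, since the rskn-1 evidence is largely qualitative and comes from a single allele.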